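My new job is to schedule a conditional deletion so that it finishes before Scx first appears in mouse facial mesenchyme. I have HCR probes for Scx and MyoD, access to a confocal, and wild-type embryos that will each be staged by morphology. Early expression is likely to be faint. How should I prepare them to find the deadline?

Uncertain mating times would worry most people, but morphological staging covers that. More troubling is having to find a little of something inside dense material, where incomplete access turns low into zero. Coarsely ground kidney stones can culture negative, probably because their few microbes stay trapped.

Intact facial tissue may similarly keep probes from transcripts. Jaw whole mounts miss early Scx, making it seem to trail MyoD, so I could schedule the deletion too late.

I'll set the deadline from fresh-frozen sections, and trust no blank whole mount, however much probe it gets or however bright its ribs. That means freezing heads unfixed, cutting serially at 12–20 µm and fixing on the slide. I'll go backward from E11.5, comparing several embryos with no-probe controls, and aim to complete deletion by the last stage that is negative on sections.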